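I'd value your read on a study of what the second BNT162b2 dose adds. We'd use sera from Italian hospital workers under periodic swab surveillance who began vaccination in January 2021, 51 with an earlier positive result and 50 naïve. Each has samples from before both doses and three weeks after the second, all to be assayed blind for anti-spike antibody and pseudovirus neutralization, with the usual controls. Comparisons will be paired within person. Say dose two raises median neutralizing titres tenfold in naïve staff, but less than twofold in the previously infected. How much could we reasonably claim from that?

Pairing within person removes stable differences between individuals, and with about 50 per group, tenfold versus less than twofold is well beyond what assay scatter should produce. Fold change depends on the starting point, though. Previously infected staff will probably have high titres after dose one, which acts as a booster for them, and your middle sample will show that directly.

Could their small rise just be the assay's ceiling? That would require many sera to remain above 50% neutralization at the last dilution. With sera titrated to an endpoint as usual, the plateau is real. Missed infections among the naïve staff should be few under swab surveillance, and would tend to narrow the contrast anyway.

Everyone gets dose two, so you are measuring the change across that dose. It might also offset some waning, but decay over three weeks is unlikely to conceal anything like a tenfold boost. The claim concerns short-term serum antibody, since you aren't measuring durability or clinical protection.

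Report absolute titres alongside the paired fold changes, with confidence intervals, and compare those changes directly between groups. You could then reasonably claim that, on this schedule, the second dose substantially raises neutralizing titres in naïve hospital workers, but adds little three weeks later to what one dose had already achieved in those previously infected.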